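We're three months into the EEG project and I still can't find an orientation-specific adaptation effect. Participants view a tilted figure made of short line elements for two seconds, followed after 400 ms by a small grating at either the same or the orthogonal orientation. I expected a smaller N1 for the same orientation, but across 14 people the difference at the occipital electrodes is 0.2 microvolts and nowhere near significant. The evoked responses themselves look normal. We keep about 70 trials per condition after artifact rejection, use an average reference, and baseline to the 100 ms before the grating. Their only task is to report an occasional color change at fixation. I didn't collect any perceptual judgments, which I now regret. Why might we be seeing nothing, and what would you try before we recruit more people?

My best bet is that the figure isn't adapting the neurons that respond to the grating. Its overall tilt is a second-order cue, while the grating's early response depends mainly on luminance orientation, spatial frequency and position. Unless the elements share the figure's tilt and overlap the grating, both conditions may be about equally adapted. Matching those properties, or using a similar figure as the probe, would address that.

I would check this behaviorally before recording more EEG. In five or six people, measure the tilt aftereffect with the same timing, adaptors at 15 degrees either side of vertical and a near-vertical grating. Include a grating adaptor as a positive control. If only the grating works, change the stimulus. If your probe appears on a blank field, one change to try is surrounding it with similar line elements that form no figure, since a change of background can weaken tilt aftereffects, though any benefit may not extend to gratings or the N1. If neither adaptor works, try 30 to 60 seconds of initial adaptation with 4 to 5 second top-ups, blocked by orientation. If both work, concentrate on the EEG measurement.

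Low sensitivity is the next suspect. Fourteen people give you 80% power only for a standardized effect of about 0.8, and the true difference could be well under a microvolt. Look at the confidence interval around your 0.2 to see what you have excluded. Aim for 150 to 200 trials per condition, and use a probe of around 20 to 30% contrast, since high contrast can conceal adaptation.

Your baseline also falls 300 to 400 ms after adaptor offset, when the offset response may still be present. Inspect the whole epoch with a baseline before the adaptor, and plot the difference wave at lateral posterior sites such as PO7 and PO8, treating anything new as exploratory. In the next version, jitter the gap and add trials without a probe so you can subtract the overlap.

Recruit again only once a grating adaptor gives an orientation-specific EEG effect in a few heavily sampled pilots. If the N1 remains insensitive, try a contrast-reversing probe and measure the steady-state response, which usually has better signal to noise.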